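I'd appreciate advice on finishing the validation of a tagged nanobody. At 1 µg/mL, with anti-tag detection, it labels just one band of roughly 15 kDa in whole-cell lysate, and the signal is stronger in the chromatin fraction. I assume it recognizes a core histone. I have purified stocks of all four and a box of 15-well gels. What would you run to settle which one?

Test the histones as natural pairs as well as individually, right from the start. Even after a denaturing gel, a solitary band can come from a nanobody that recognizes only H2A–H2B. The two migrate closely and are thought to rejoin on the membrane. A panel of individual proteins would miss that target entirely.

Prepare the samples. Preassembled complexes are best, but equimolar mixtures will do. Try 0.5–1 µg of each histone, holding its amount constant wherever it appears, and adjust to the histone staining in a lysate load you can detect.

Load the gel. Use lanes 1 and 13 for ladder, and 2 and 14 for lysate. Lanes 3–6 take H2A, H3, H2B and H4, an order that guards against leakage between partners. Lane 8 takes H2A with H2B, lane 9 takes H3 with H4, and lanes 10 and 15 take all four. Fill the others with sample buffer.

Run and transfer exactly as before, because sharper resolution could pull partners apart. Stain with Ponceau, then split the membrane down lane 13. The large piece receives nanobody and anti-tag detection, while the small piece receives detection reagents alone.

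Read each mixture against its ingredients. A positive individual lane means that histone is enough. A positive pair with two negative ingredients means partner dependence. If nothing but the four-way mixture works, repeat with each member left out.

Confirm in two ways. Overlay separately blotted subunits with soluble partner or buffer, wash, and probe, expecting signal only with partner. Then coat ELISA wells with individual histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes, serially diluted from about 10 µg/mL. Use an unrelated nanobody for background and conventional antibodies to show that silent subunits actually coated.

These checks matter because the precedent is a single nanobody. They will not reveal which chains yours contacts. Turn to modifications, variants or nonhistone targets if the complexes are negative as well.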